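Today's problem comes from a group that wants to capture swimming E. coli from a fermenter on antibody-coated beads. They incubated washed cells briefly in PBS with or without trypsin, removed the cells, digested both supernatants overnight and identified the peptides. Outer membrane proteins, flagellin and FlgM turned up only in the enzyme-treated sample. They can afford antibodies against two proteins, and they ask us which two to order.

A hasty shortlist would count all of these as handles on the cell, and could spend half the budget on FlgM, a soluble exported protein that may capture nothing.

You might object that anything secreted should be in the control too. But washed cells in a short incubation can give almost none without trypsin, even after overnight digestion. The protease may change what is released or what survives handling. The cause is unsettled, and the limited evidence comes from Salmonella.

So sort the hits before you rank them. Label each as surface-anchored, secreted or cytoplasmic, using what is independently known about it. Record FlgM as showing protease-dependent recovery, and take it off the order. Next, examine ribosomal proteins and elongation factor Tu in each sample, since lysis supplies false candidates too. Then choose among the anchored proteins, perhaps flagellin and an outer membrane protein with known external loops, remembering that flagella can shear off. Finally, confirm that each antibody binds intact, washed cells before you coat any beads.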